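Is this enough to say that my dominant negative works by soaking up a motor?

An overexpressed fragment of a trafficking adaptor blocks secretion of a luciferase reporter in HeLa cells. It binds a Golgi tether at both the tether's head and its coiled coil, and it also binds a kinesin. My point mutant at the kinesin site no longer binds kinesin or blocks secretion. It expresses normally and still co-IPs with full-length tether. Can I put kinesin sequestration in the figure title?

Not yet. Your mutant may have lost one attachment to the tether while the other keeps it on the beads.

The key experiment is to repeat the IP with full-length tether, tether lacking the head site and tether lacking the coiled-coil site. Compare wild-type and mutant versions of the very fragment that you used for secretion. If a deletion binds wild type but not the mutant, you broke two interactions, and either or both may be needed for inhibition. Credit kinesin binding only if each tether contact survives alone.

Next, disable each tether-binding site in the fragment to learn which one inhibition needs. Also measure binding and secretion with shorter fragments, since one that inhibits without binding kinesin argues against simple sequestration.

Finally, ask whether cells whose tether lacks the suspected region become insensitive, provided they still secrete measurably. Check another cargo of that kinesin too, as general depletion should affect it. For now, title the figure with the finding that inhibition depends on the mutated residue.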